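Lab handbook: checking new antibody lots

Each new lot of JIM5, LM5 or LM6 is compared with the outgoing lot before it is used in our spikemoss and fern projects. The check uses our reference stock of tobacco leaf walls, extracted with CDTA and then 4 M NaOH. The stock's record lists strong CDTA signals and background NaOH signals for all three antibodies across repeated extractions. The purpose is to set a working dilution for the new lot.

1. Print only the CDTA extract. Pectin probes, JIM5 included, need NaOH spots when alkali releases their targets, as it does in spikemoss. This tobacco stock is already verified to release them in CDTA, so alkali spots would add nothing.
2. Make identical membranes carrying a dilution series, so that some spots remain unsaturated.
3. Probe with the old lot at its usual dilution and the new lot at several, developing them together to keep intensities comparable.
4. Adopt the dilution that best matches the old signal with low background.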